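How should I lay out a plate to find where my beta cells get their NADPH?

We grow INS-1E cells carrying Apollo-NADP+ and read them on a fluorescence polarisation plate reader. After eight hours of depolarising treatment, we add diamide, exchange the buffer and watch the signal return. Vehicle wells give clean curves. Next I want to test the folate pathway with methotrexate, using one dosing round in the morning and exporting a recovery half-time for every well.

Anisotropy from this sensor tracks free NADP+, so it depends on how much NADP+ cells make as well as how much they reduce. That holds on any instrument. Methotrexate blocks folate cycling quickly, but over hours it may also inhibit NAD kinase. Morning dosing could therefore prevent the very NADP+ build-up you need to see.

Use two dosing rounds. Start depolarisation at time zero, add methotrexate or vehicle seven hours later, and read at eight. Don't compress everything into one hour, since the cells may not have adapted. Keep some all-day methotrexate wells for comparison, plus unstressed wells.

Change the export too. Fit washout with a free endpoint and report final minus pre-diamide anisotropy alongside the time to half of each well's own rebound. Expect late dosing to lower the endpoint while barely moving half-time, and all-day dosing to erase that difference.

Check that diamide drops match across wells, and pilot the intervals in your line. The kinase account remains an inference until you assay NADP pools.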